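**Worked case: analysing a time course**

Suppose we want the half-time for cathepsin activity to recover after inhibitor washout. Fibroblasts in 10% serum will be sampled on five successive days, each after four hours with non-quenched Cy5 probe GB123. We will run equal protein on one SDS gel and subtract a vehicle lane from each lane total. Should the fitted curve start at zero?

Variation between gels is no concern, since all samples share one. The baseline, however, contains no probe, and an omitted reagent cannot reveal what its nonfunctional parts contribute. Likewise, empty lipid-protein delivery disks expand blood progenitors, for unknown reasons, and buffer controls credit this to the cargo.

Here dye and scaffold are the carrier, and the warhead is the cargo. Their background would resemble early recovery, so forcing totals through zero would tend to shorten the half-time.

GB123 strongly labels serum albumin near 66 kDa, as does its inactive amide GB125, while quenched GB119 does so weakly. The signal survives SDS-PAGE by an unknown mechanism. Include 1 µM GB125 and a one-hour, 50 µM JPM-OEt pretreatment as controls. Fit only individual 24–35 kDa bands that are inhibitor-sensitive and absent with GB125, using their measured starting values.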